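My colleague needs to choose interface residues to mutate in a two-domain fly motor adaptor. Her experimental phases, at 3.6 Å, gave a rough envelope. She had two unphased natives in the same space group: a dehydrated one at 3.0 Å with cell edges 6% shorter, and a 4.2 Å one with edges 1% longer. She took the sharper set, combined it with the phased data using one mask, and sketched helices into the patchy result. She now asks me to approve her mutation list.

The list should wait, because this map cannot identify interface residues. Shrinkage on that scale may have rotated the domains, so averaging under one operator could smear the very contact she wants. She should redo the averaging with the 4.2 Å native, whose similar cell makes a matching conformation likelier. Next she should take the improved density of each domain separately into molecular replacement against the 3.0 Å data. Residues can be chosen once both domains are interpretable and Rfree supports the model, remembering that dehydration may have altered their contact.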